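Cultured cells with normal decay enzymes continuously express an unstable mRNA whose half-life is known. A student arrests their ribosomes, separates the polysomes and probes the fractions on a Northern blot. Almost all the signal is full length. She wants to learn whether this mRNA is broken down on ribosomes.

**Why might her blot miss such decay?**

Transcription continually replaces intact mRNA, which overwhelms the scarce intermediates.

**What should she change?**

She should block transcription with actinomycin D for about one half-life, then add emetine to hold ribosomes in place before fractionating. Older transcripts enter decay without replacement, enriching the fragments.

**Why keep the wait brief?**

Full-length RNA falls roughly as 2^(−t/half-life), so one half-life leaves half and four leave about 6%. The best interval is not well established, so she should also test a shorter one and emetine alone.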